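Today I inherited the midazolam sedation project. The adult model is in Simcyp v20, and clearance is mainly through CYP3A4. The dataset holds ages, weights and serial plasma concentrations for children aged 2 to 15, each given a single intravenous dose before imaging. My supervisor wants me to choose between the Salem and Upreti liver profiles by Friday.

Can I simply switch the hepatic profile and compare? That becomes misleading when a swallowed drug is heavily metabolised in the intestinal wall. In v20, selecting Salem also gives a maturing gut CYP3A4 curve, whereas selecting Upreti gives no gut ontogeny. For such a drug, I would have to set the intestine separately to avoid blaming the liver for a gut error.

These children received their midazolam intravenously. There is no intestinal first pass, and AUC is just dose/CL. The ordinary comparison of two runs will answer the question.

1. I will confirm that the adult model reproduces adult intravenous clearance, since any error there would carry into the children.
2. I will match the virtual population's ages, weights, doses and sampling times to the dataset.
3. I will run Salem and then Upreti, accepting the intestinal defaults and using the same CYP3A5 ontogeny in both.
4. I will export hepatic CYP3A4 abundance and clearance by age. Salem should climb towards the adult enzyme level, while Upreti should exceed it in early childhood.
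5. I will compute FE = predicted/observed for AUC and for the highest and last measured concentrations, at matching times. Bias is 10^mean(log10 FE), and absolute average fold error is 10^mean(|log10 FE|). I can accept up to 2 for the latter and would call 1.25 or less good.
6. I will regress FE on age and recommend the profile with small errors and a slope close to zero.

Findings on these profiles vary between groups, so the choice has to be checked against our own patients. My note for Friday will state that it applies to intravenous dosing in this age range.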